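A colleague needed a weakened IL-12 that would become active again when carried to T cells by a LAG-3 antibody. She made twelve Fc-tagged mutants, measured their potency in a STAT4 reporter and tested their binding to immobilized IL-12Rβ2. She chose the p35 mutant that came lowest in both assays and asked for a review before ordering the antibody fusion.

Neither assay shows that this mutant has lost binding to cells. Its intact p40 may still catch IL-12Rβ1, leaving the antibody little to restore. Before ordering, titrate all twelve and wild type on cells carrying both receptor chains, detect the Fc by flow cytometry, and subtract receptor-negative background. Advance mutants that bind cells poorly but still signal at high doses, looking first at p40 changes. Deprioritize those that bind normally. This rule rests on few designs, so confirm rescue on LAG-3-positive cells as EC50(irrelevant-antibody fusion) / EC50(targeted fusion).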